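Can a measuring tool change what it reports? Neuroscientists watch neurons fire by making them produce a calcium-sensitive fluorescent protein. In the mouse dentate gyrus, strong expression of a slow indicator makes the cells more excitable, possibly by buffering calcium, and can bring on seizures weeks later.

Cell biologists gauge a cell's self-digestion by blocking its last step with bafilomycin. The drug also raises a start-up signal for that process, probably through oxidative stress, so fed controls look partly starved. Both tools act on the living process under study.

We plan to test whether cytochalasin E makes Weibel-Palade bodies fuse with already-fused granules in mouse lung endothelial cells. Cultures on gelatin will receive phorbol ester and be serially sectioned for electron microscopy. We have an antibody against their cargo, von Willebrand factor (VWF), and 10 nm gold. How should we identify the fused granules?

Any label present during secretion touches working machinery, and may alter it in every group. Here the antibody could interfere, as the indicator and bafilomycin do, by trapping departing VWF. Unlike their effects, however, this one can hide in a probe-only control.

In the endothelial cultures where it is known, actin disruption alone leaves fused granules open for minutes without increasing cumulative fusion. Antibody alone adds little. Together they raise it from about a tenth of events to half, probably because retained cargo stalls clathrin-mediated membrane retrieval. Suspect the same in mouse lung cells, where actin could wrongly get the credit.

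1. Stimulate drug and vehicle cultures, each with and without antibody.
2. Fix without permeabilising, then label external VWF with antibody and gold.
3. Score the fraction of fused granules whose membranes clearly touch another granule.
4. Take the drug's own effect from the antibody-free pair. A larger drug-minus-vehicle difference with antibody reveals the interaction.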